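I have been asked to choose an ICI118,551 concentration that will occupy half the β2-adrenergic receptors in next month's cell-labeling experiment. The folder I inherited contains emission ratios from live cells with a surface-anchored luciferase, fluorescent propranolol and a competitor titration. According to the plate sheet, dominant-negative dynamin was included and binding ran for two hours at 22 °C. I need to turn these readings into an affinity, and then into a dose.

Bystander BRET tracks surface receptor density as well as occupancy. Despite dynamin blockade, low ICI118,551 doses raise it at room temperature, possibly through receptor delivery, though that is untested. These readings could therefore mislead me.

I will repeat the two hours on ice, read promptly, and check that the background-subtracted curve declines without exceeding tracer alone. Then I can calculate Ki = IC50/(1 + [tracer]/Kd), using a cold Kd. Without tracer, half occupancy needs a free concentration equal to Ki. Cold can shift affinity, so that dose is provisional for warmer labeling.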